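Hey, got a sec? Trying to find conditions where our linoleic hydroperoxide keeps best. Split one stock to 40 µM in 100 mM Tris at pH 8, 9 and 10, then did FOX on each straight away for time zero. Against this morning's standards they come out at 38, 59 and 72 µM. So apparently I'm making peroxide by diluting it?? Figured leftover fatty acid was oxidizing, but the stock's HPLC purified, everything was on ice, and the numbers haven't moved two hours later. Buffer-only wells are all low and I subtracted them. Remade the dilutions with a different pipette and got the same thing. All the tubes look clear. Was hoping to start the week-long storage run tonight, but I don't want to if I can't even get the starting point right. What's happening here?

Most likely the Tris is changing the assay's response, and all three tubes still hold about 40 µM. In 100 mM Tris, FOX can give more color per mole of peroxide as the pH rises from 8 to 10, by enough to explain your spread. This can happen even with the reagent's acid in large excess. The cause is uncertain, but may be small differences in final acidity or chloride from pH adjustment binding iron. Subtracting blanks can't correct it, because the slope itself changes.

To check, read each tube at 234 nm in quartz against its own buffer. All three should give about 1.0 in a 1 cm cell. Then make fresh linoleic hydroperoxide standards, say 0 to 80 µM, at each pH in the same batches of Tris as your samples, and fit each curve's linear part separately. I'd expect three different slopes that bring your samples into agreement. If the UV readings differ too, suspect uneven dispersion or sticking to plastic, and remake the dilutions in glass.

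If the matched curves fix it, start tonight. Run fresh ones at every time point from stock aliquots kept in ethanol at −80 °C. Dropping to 10 mM Tris may shrink the effect, but confirm that the slopes converge before sharing a curve. Keep FOX as your main readout, because the hydroxy breakdown product also absorbs at 234 nm.

Set each pH at the storage temperature, since Tris rises about 0.03 units per degree of cooling. It also barely buffers at pH 10, so cap tightly and recheck at the end.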